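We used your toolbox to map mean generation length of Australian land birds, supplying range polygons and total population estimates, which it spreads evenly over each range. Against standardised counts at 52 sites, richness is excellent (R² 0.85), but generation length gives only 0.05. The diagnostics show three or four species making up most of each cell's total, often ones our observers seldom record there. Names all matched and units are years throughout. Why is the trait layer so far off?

The even spreading of populations is very likely responsible. It gives a very numerous species the same density at its range margins as in its core, so a few species dominate cells where they are actually scarce, and the mean becomes their generation length. Richness depends only on the number of species present, which is why it holds up.

Rerun the map with every species in a cell weighted equally, including any without population estimates, and test it against your abundance-weighted counts, using log generation length on both sides. Ignoring abundance biases the mean only when abundance covaries with the trait, and in birds that link can be very weak, so crude weights often add more error than they remove. That may not hold for your birds, so correlate log count with the trait within each site. If the layer validates, use it and label it as a mean across species. Expect a modest fit and flattened gradients, and report slope as well as R².

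To confirm the cause, compare unweighted means for both the map and the counts. Then rerun the weighted comparison without the dominant species. Clear improvement points to the weights.

If abundance does track generation length, try distributing each population in proportion to relative abundance, using eBird Status and Trends where available, or models fitted to BirdLife Australia's Birdata. Start with the dominant species, match the season to your counts, and keep your 52 sites out of the fitting. Masking ranges by habitat is quicker but cruder. Square-root or log weights also reduce the dominance, although the result is no longer a mean per individual. Keep weights only if they beat equal weighting on the same species.

If the dominant species are nomadic or easily missed, the counts may understate them too, so pool years or correct for detection. Check also that observed means vary among sites by more than their sampling error.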